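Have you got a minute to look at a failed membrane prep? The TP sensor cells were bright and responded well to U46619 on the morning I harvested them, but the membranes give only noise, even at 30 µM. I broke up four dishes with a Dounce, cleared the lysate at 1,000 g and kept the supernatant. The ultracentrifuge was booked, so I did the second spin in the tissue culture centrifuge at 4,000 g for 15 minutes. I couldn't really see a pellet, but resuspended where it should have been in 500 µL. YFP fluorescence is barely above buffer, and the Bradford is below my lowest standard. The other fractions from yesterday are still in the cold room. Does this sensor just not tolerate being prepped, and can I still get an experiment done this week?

Your sensor is probably fine, and sitting in the 4,000 g supernatant. That spin is too gentle to pellet most membranes, and the Bradford shows you recovered almost no protein.

Read YFP in the saved fractions against buffer. If the supernatant is bright, spin it at 100,000 g for 45 minutes at 4 °C, or accept a lower yield from an hour at about 20,000 g in a chilled microfuge. Mark where the pellet should form and resuspend in just 100 to 200 µL. If most YFP is in the 1,000 g pellet, lysis was incomplete, so Dounce it again in hypotonic buffer, clear and spin hard.

Do this today with protease inhibitors, and test U46619 before freezing aliquots. This week is realistic, but seed backup dishes now.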